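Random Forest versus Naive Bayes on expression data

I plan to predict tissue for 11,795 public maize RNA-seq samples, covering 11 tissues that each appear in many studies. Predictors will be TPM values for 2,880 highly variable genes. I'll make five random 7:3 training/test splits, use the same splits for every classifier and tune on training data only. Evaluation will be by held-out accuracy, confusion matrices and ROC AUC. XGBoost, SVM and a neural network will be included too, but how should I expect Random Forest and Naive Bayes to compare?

Expect Random Forest to win, probably with accuracy in the mid-to-high 90s as a rough estimate, and Naive Bayes to trail while remaining well above chance.

Gaussian Naive Bayes treats genes as independent and normally distributed within each tissue. TPM values are skewed, often near zero and strongly correlated, so it counts the same evidence repeatedly and handles tissues spanning several developmental stages poorly. Log transformation should narrow the gap. Random Forest splits on thresholds, captures interactions and tolerates redundant genes. Its advantage should be clearest among related tissues in the confusion matrices, while AUC may look high for both.

Could the dataset's structure alone produce high scores? Size cannot do that on held-out samples. Related samples crossing the splits may lift scores somewhat, but each tissue appears in many studies, so no single study's signature can stand in for it. Tissue differences, such as photosynthetic genes in leaves and storage proteins in endosperm, are also very large. High accuracy will chiefly reflect real biology, and the shared splits make the comparison fair.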